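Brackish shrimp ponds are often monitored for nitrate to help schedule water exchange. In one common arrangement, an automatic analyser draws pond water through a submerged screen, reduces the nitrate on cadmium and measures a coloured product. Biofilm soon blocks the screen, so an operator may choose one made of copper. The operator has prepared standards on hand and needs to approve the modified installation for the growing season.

Prepared standards cannot validate this change. Copper intakes can depress Griess readings by 20–90% in salty, thiol-bearing water while leaving clean solutions unaffected. The probable, though unproven, cause is destruction of the diazonium intermediate by stabilised Cu(I). Plastic screens and routinely replaced polymer filters are therefore preferred.

To assess a copper screen, analyse fresh pond water through it and through an all-plastic inlet, reproducing operating salinities and standing times. Express the percentage bias as 100 × (copper/plastic − 1), and reject the screen if the loss exceeds the spread among replicates.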